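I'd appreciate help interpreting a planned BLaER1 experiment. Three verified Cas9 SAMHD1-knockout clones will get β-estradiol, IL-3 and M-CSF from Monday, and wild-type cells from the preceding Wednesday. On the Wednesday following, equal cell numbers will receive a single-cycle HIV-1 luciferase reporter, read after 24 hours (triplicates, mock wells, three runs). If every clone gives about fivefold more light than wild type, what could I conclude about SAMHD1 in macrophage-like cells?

SAMHD1 depletes dNTPs and restricts reverse transcription in non-dividing myeloid cells, so more light from knockouts is biologically plausible. The comparison, however, requires both genotypes to be in the same state at infection.

On this calendar they are not. Wild-type cells will have had seven days of induction, Wednesday to Wednesday, and the knockouts only two, Monday to Wednesday. BLaER1 cells take roughly five to seven days to convert from proliferating B-lineage cells into arrested macrophage-like cells. At day two they are still in transition, probably with larger dNTP pools and with different entry and reporter-expression properties. Even wild-type cells at that stage should be less restrictive, because SAMHD1 is upregulated and dephosphorylated as they mature. These differences could plausibly produce fivefold on their own, and plating equal numbers does not correct them.

Editing and cloning could also alter conversion efficiency. Agreement among three clones makes an individual clonal quirk unlikely, but all three share the five-day shortfall, so their agreement offers no protection against it.

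The result would therefore show only that day-two knockouts give more signal than day-seven wild type. It would not establish SAMHD1 restriction in macrophage-like cells, or measure its size. All lines should be induced on the same day and infected at day seven, after confirming comparable CD11b and CD14 gain, CD19 loss and growth arrest. A difference that persists would support restriction by SAMHD1, particularly if re-expression reverses it or Vpx narrows the gap.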